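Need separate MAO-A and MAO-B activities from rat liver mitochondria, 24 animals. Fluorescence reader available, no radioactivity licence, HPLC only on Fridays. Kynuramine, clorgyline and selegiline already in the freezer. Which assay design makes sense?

Use a stopped fluorescence assay with kynuramine, splitting each sample between the inhibitors. Both isoforms convert it to 4-hydroxyquinoline, so activity surviving selegiline is MAO-A and activity surviving clorgyline is MAO-B. You won't need the HPLC.

1. Titrate each inhibitor from 0.1 nM to 10 µM on pooled mitochondria. Choose a concentration on the plateau between the two phases of inhibition, probably around 0.1 to 0.3 µM. Both lose selectivity at higher concentrations.
2. Use the same pool to establish linearity with time and protein, keeping substrate consumption below about 10 to 15%. Start with 10 to 20 µg protein in 200 µL of 100 mM potassium phosphate, pH 7.4.
3. For each animal, set up triplicates with no inhibitor, clorgyline, selegiline and both together. The last is your blank.
4. Preincubate for 30 minutes at 37 °C without substrate. Keep time and protein identical to the pilot, because both inhibitors are irreversible and their effect depends on each.
5. Add kynuramine to 100 µM, incubate for about 20 minutes and stop with 75 µL of 2 M NaOH, which also enhances the fluorescence.
6. Read in black plates at about 315 nm excitation and 380 nm emission. Prepare 4-hydroxyquinoline standards with the same mitochondria and NaOH to correct for quenching, and report nmol/min/mg protein.

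After blank subtraction, A plus B should come within about 10 to 15% of the total. A low sum suggests that an inhibitor is hitting the other isoform, while a high blank with both present suggests incomplete inhibition.

The samples take 288 wells, so allow four plates, with treatment groups spread across them and the pool on each. Give every sample the same freeze-thaw history.

If your reader cannot excite near 315 nm, use Amplex Red and peroxidase with tyramine and the same inhibitor scheme. Save Friday's HPLC for any samples with troublesome background fluorescence.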